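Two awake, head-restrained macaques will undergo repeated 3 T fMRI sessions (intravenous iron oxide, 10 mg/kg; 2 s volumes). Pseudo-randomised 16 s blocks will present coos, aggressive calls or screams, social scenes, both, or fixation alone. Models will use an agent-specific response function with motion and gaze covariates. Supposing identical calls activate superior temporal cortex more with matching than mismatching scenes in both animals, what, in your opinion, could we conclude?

If this result turned out to be misleading despite clean motion and gaze records, I would look first at something neither measures, such as arousal changing heart rate and blood pressure. For that to explain your contrast, though, matching pairs would have to provoke a consistently different circulatory response from mismatching pairs containing the same calls, and it would have to appear preferentially in superior temporal cortex in both animals.

That is unlikely. At this iron oxide dose, the signal mainly reflects local blood volume, with large-vessel signals strongly suppressed. Autoregulation buffers modest pressure changes, and cardiac pulsation, although aliased at 2 s sampling, should mostly add noise across pseudo-randomised blocks. A systemic effect would also tend to be widespread, which your maps would reveal. Iron accumulating over sessions could reduce sensitivity, but it would affect both interleaved conditions alike.

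The other route to a wrong answer is the pictures, since superior temporal cortex responds strongly to faces and bodies. If the same scenes serve in both conditions and are simply paired with different calls, that explanation disappears too. It would matter only if matching and mismatching blocks drew on different footage.

With that ordinary pairing, I would conclude that superior temporal cortex in these two macaques is sensitive to the fit between a call and its visual social context. The difference cannot be due to call acoustics and most likely reflects local neural activity. It supports audiovisual contextual modulation, without establishing whether that arises locally or through feedback such as attention.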